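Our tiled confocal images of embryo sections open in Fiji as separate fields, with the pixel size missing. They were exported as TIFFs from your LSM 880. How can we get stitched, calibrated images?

Go back to the original CZI files if you can, because they hold the pixel size and tile positions that TIFF export often drops.

1. Stitch the CZI in ZEN using Stitch under Processing, and save the result as a new CZI. For Airyscan data, run Airyscan processing first.
2. Open it in Fiji with the Bio-Formats Importer, and check the pixel size and z spacing under Image, Properties.
3. If ZEN isn't available, use Fiji's Grid/Collection Stitching on the original CZI. Choose "Positions from file" and "Defined by image metadata", with Compute overlap and Linear Blending. BigStitcher is better for datasets too large for memory.

If you only have the TIFFs, use the same Grid/Collection plugin in grid mode. Enter the number of columns and rows, the filename pattern and the acquisition overlap, trying 10% if it is unknown. Start with row-by-row order, and switch to snake order if alternate rows come out reversed. Tiles collected without overlap need Compute overlap turned off.

Then enter the pixel size under Image, Properties. You can take it from your acquisition records or another CZI with the same objective, zoom and frame size, provided the export wasn't resized. Save as TIFF from Fiji to retain the calibration.

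For intensity measurements, use the originals, since exported TIFFs may have display adjustments or reduced bit depth.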